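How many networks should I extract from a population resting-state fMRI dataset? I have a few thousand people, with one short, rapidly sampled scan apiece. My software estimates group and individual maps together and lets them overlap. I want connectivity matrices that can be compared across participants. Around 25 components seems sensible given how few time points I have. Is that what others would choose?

Use stochastic PROFUMO with 100–150 modes, and run 25 only as a baseline. In cohorts like yours, the larger model tends to yield sparser connectivity that agrees far better between people, even with brief scans.

The probable explanation is that a big network has parts with different dynamics. Making them share one time series introduces unstable, artificial edges. Given room, the model keeps that network and overlays extra modes for its parts.

Asking for 150 does not mean receiving 150, though. Classic PROFUMO can empty all except about 40, and swapping versions may not cure it. Smooth modestly and uniformly, avoid reducing each subject by SVD, and tally the surviving non-artefactual modes. Subject-to-group map correlations under 0.1 suggest noise, while those over 0.99 suggest reversion to the prior.

Keep both broad and added modes, compute partial correlations with Tikhonov regularisation starting at 0.01, and compare their atanh values across participants. Similarity does not establish accuracy, so see whether it persists when time courses are regressed without the group prior.

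Don't assume this advice extends past 150 modes, or to small samples, spatial ICA or hard parcellations.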